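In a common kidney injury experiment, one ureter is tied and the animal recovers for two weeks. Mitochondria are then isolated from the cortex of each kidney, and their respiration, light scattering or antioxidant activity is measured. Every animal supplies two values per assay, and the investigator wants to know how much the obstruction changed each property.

Let S be the expected value after surgery without ligation. Obstruction shifts the tied kidney by a, giving O = S + a. The opposite kidney filters more and shares the circulation, so it has its own shift, giving C = S + b. Therefore:

O − C = a − b.

This equals a only when b is zero. Yet by 14 days, contralateral mitochondria can be substantially impaired. Shifts in the same direction hide injury, while contralateral compensation can create a difference. More replicates only sharpen the estimate of a − b.

Two equations cannot determine three unknowns, so S must be measured. Include time-matched, sham-operated animals and process all three kidney groups together at equal protein concentration. Estimate a = O − S, b = C − S and the paired O − C, each with a confidence interval.

Treat C as normal only if the interval for b excludes a meaningful change. Evidence on the size of b is limited, so check every endpoint, duration and model. Without S, similar kidneys could mean that neither changed or that both did.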